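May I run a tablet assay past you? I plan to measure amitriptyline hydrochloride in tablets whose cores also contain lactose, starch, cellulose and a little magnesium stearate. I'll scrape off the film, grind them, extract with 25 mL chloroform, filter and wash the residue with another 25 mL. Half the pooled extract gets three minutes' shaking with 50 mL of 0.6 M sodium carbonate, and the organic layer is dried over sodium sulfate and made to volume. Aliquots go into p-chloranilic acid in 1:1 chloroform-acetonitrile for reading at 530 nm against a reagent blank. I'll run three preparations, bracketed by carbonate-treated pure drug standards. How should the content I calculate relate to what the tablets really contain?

The colour depends on the free tertiary amine reacting with p-chloranilic acid, so I would first check that the drug gets out of the powder and reaches the reagent as the base. Many hydrochlorides extract poorly into chloroform, but amitriptyline hydrochloride is freely soluble in it, and two 25 mL portions have ample capacity for tablet quantities. Your carbonate supplies 30 mmol against roughly 0.08 mmol per 25 mg of drug. Its pH of about 11.5 is well above the amine's pKa of about 9.4, and the very lipophilic base stays in the chloroform. Small losses during partitioning and drying should be shared by your standards.

I would also ask whether anything else from the tablet could generate colour, since neither the standards nor the reagent blank would correct for it. Lactose, starch and cellulose are essentially insoluble in chloroform and stay on the filter. Stearate could act as a base, but a rough allowance of 1 mg of magnesium stearate gives only about 3 micromoles of carboxylate against 80 micromoles of drug in a 25 mg tablet. That is about 4% if all of it came through and reacted, and its poor solubility should make the real contribution much smaller. Carbonate droplets would also colour the reagent, but separating and drying the organic layer removes them.

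Finally, chloroform evaporates during filtration and some stays in the residue. Taking 25 mL as half of a pool that had shrunk to 47 mL would put you about 6% high, so make the pool up to 50 mL before dividing it.

With a true half taken, your calculated content should match the real content within ordinary assay error, roughly a few percent. Include the factor of two and your dilutions. If the standards were weighed as the hydrochloride, the result is already expressed as hydrochloride and needs no salt-to-base correction.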